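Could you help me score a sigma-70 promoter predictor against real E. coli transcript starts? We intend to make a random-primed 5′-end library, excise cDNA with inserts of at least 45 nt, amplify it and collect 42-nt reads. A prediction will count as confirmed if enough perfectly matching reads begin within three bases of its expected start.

Your rule could reject good predictions. Even after gel excision, something like half the reads can run into 3′ adapter, so promoters yielding mostly short inserts would get few perfect matches.

Check how much adapter the raw reads carry. If it is abundant, shorten unmatched reads from the 3′ end, one base per round, until they match. Start with a 14–16 nt cutoff, and raise it until real reads map well above shuffled ones. Then score every prediction at each accepted length, using uniquely placed 5′ ends, with non-promoter regions as your controls.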